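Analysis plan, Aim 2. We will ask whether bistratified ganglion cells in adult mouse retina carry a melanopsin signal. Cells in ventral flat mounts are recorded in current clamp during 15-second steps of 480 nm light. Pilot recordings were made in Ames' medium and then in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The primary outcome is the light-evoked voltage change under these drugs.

Conventionally, anything surviving this cocktail is credited to melanopsin, but the OFF pathway can remain partly active, producing sustained hyperpolarization and an offset burst. We will therefore add the GluK1 kainate antagonist ACET (1 μM) before assigning a source. Hyperpolarization that largely disappears will be scored as OFF leakage. Only slow depolarization surviving ACET will count as a melanopsin candidate. Because laboratories' results differ and population spiking can miss leakage, we will check our own preparation by comparing voltage during long steps before and after ACET, alongside time-matched controls.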